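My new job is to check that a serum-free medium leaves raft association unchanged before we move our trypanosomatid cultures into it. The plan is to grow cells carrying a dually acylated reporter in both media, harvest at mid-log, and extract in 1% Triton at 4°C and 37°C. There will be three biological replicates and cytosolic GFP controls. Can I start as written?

I'd be declaring something intact from tests at the two ends of their range. A signal that is already near its limit can stay there while much of what supports it disappears. I remember that a mouse brain region can stain almost normally for a receptor's RNA although many neurons lack the receptor's currents, probably because expressing cells mask the rest.

My reassuring stain would be the cold pellet, which can retain even loosely associated reporter. The warm sample won't help, since firmly associated reporter dissolves too. If the new medium weakens association, I could approve it anyway and carry that change into every later experiment.

So I need an intermediate temperature, where a loosened reporter dissolves but a normal one mostly stays put. I'll try several temperatures around 20°C on cells from the old medium, since that value has been little tested, and pick the point where release just begins. With that fixed, both sets get ten minutes in a controlled block, using buffer already at temperature. I'll base the decision on their pellet/soluble ratios there, compared by Welch's t-test and judged by the size of any difference.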